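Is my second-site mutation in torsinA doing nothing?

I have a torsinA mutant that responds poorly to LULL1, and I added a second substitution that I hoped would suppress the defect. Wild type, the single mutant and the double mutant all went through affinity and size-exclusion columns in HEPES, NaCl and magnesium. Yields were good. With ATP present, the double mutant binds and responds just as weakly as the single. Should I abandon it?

Keep it until you have purified all three proteins both with and without ADP. The nucleotide an AAA-ATPase encounters during purification can decide whether a defect or its suppression is visible. Good yield does not exclude this, and a few minutes with ATP afterwards is no substitute.

Split each batch of cells before breaking them. One portion gets your current buffers, while the other gets those buffers plus 1 mM ADP at every stage, including the sizing column. Keep both arms, because ADP can also worsen recovery or binding response.

Use Bradford for concentrations, since ADP absorbs in the UV. A tenfold dilution carries over 100 µM ADP, so add the equivalent to the other reactions. Collect basal and LULL1-saturated specific activities and their ratio, then association and dissociation with matched ATP in sample and running buffer. Compare the three proteins within each arm, across independent preparations.

If suppression appears in only one arm, state that condition and show both outcomes. This advice rests on one enzyme, so treat your first paired purification as a test of whether it applies.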